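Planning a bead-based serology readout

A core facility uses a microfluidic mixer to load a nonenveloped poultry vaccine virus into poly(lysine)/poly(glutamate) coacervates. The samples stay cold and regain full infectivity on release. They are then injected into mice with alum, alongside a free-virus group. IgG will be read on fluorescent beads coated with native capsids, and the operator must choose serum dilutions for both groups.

Extend the series toward less dilute serum, because the coacervate group will probably have less IgG. Choosing one dilution on the strength of equal infectivity could leave its signals below the working range. Residual polypeptides should be regarded as likely interference, perhaps shielding epitopes or competing for alum, despite the adjuvant activity of some polycations. Changing the mixer or reader does not remove them.

Evidence is sparse and supplies no dependable fold reduction. Titrate a few sera from each group broadly, set the range, and then compare geometric mean titers with a confidence interval.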